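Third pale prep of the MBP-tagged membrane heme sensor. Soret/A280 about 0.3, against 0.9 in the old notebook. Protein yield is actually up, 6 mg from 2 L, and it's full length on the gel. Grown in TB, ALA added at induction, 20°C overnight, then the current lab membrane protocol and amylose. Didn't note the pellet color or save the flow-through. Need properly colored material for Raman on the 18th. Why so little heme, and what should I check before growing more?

My best bet is that heme is being lost during purification, so compare the current membrane protocol with the old notebook. Harsher detergent, longer solubilization or extra washes can all strip it. Next likeliest is expression outrunning heme supply, which fits the higher yield, followed by degraded ALA.

Run a pyridine hemochrome assay and BCA on your prep to confirm low occupancy, since any Triton X-100 inflates A280. If any cells or membranes remain, split them between the old and current protocols, scanning each fraction. Otherwise, use a 250 mL test culture with an uninduced control. Colored membranes that give pale protein point to purification, so restore the old conditions. Membranes pale from the start point to supply, so use fresh 0.5 to 1 mM ALA and 50 µM iron, added 30 minutes before induction, with less IPTG. If the Soret has also moved or changed shape, a different detergent may have altered heme coordination, so check the spectrum in the old one before Raman.

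Meanwhile, your 6 mg may be rescuable. Titrate an aliquot with fresh hemin in 0.2 equivalent steps against a buffer titration, stopping when the bound Soret plateaus. Scale up, then remove excess on amylose. If the oxidized and reduced peaks match the old ones and the ratio approaches 0.9, it should serve for Raman. Try that this week, leaving time to regrow before the 18th.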